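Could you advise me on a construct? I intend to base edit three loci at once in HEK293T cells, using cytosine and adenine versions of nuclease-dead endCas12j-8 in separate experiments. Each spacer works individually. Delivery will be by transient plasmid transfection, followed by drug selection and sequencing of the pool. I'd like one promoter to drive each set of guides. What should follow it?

Put three repeat-spacer units directly after U6, with no other parts between them. Because Cas12j enzymes need an intact RuvC site to split arrays in vitro, people tend to enlarge these constructs with tRNAs or internal ribozymes. In your system, the RuvC-dead editors edit three loci without them. With one HDV ribozyme closing the array, both editor types do about as well as with separate guides. Removing it leaves editing efficient, but not necessarily undiminished.

You may wonder how the guides become usable. That is unknown. The protein might keep some processing ability inside cells, or cellular RNases might cut the transcript, and successful editing doesn't establish either explanation. Your design doesn't depend on the answer.

In the first transfection, include a mixture of the corresponding single-guide plasmids, matching the editor dose and total guide DNA. Wherever the array repeatedly gives less conversion at the intended base, it carries an efficiency cost. Make the ribozyme-free array your starting construct, and choose the HDV ending when you want established parity with individual guides.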